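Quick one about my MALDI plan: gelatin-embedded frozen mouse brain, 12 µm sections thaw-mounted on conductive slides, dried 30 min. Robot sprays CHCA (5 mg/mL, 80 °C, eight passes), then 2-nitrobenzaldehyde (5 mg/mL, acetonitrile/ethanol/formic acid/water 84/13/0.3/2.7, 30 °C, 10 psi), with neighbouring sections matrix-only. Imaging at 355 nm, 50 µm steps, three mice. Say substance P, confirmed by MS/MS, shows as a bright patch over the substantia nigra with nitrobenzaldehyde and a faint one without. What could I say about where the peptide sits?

What I see in each pixel is the yield of ions near m/z 1347.7, which depends on how much substance P is there and how well it is extracted and ionised. A lipid or gelatin-derived ion could overlap that mass, but the MS/MS confirmation addresses identity, and embedding material would mainly show around the tissue edge.

Could nitrobenzaldehyde create the patch by improving ionisation more in the nigra than elsewhere? Regional differences in suppression can alter contrast. But if the reagent were creating the location, I would expect no corresponding patch in the matrix-only neighbour, and there is one, faint but in the same place. Tissue chemistry would have to favour that one structure strongly under both preparations to mimic enrichment. That seems unlikely, especially as the nigra receives dense striatonigral terminals rich in substance P. If the peptide were absent, better ionisation would not produce its fragment spectrum.

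I also wonder whether the extra acidified spray could deform the section or move the peptide. To misassign a structure roughly a millimetre across, it would have to shift material by hundreds of micrometres, or several pixels. A fine, mostly acetonitrile spray should dry quickly on a mounted, dried, matrix-coated section, so I would expect slight edge blurring at most. Serious damage or spreading would show as tears, a halo or an outline displaced from the matrix-only patch.

I would say that substance P is concentrated in the substantia nigra relative to the surrounding tissue in these sections, and that the nitrobenzaldehyde treatment makes that existing distribution easier to detect. The extra brightness reflects improved detection, so it does not measure a change in peptide amount. At 50 µm steps I would keep the claim regional, without assigning it to particular cells or terminals, and treat dark areas as below detection.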